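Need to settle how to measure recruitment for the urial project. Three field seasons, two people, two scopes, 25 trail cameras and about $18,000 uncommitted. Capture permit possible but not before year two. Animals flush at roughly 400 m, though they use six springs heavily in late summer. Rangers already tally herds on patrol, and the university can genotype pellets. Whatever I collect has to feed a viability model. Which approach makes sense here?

I'd use late-summer composition counts at the six springs, with cameras as the main method and scopes as the check. That gives you three comparable seasons without depending on the permit. Record yearlings where you can, but calculate the ratio as R = lambs / (ewes + all yearlings). A varying share of yearlings of both sexes get mistaken for ewes, and pooling stops that from changing the ratio.

Put three cameras at each spring, leaving seven for other water and spares. Run them for the same six to eight weeks annually, about a meter high on approach trails, with three-photo bursts and minimal delay. Treat each group visit as one observation, and allow for spring and day effects, since repeat visitors inflate apparent precision.

Watch from concealed, downwind positions at 500 to 600 m, and classify groups away from water too, because nursing ewes may drink more often and inflate the camera ratio. Aim for at least 100 ewes a season if numbers allow, which gives roughly plus or minus 0.10 at best. Have both observers score the same groups independently early on.

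In a female-only model, calculate female lambs as 0.5 × R × (A + 2Y), where A and Y are the modeled adult and yearling females at that census. The 2Y rebuilds the pooled denominator, males included, whether or not yearlings breed. Without it you'd understate growth. If close photos show unequal yearling sexes, replace 2 with one plus the yearling males per yearling female.

Late-summer lambs still face winter, so train the rangers to collect the same ratio as late in winter as lambs remain recognizable. The change, adjusted for survival of the older animals, gives rough overwinter lamb survival. Don't apply mortality from before the summer count again.

The viability model will probably be most sensitive to adult ewe survival, which ratios can't supply. I'd therefore put about $11,000 toward genotyping fresh pellets at the springs each year for capture-recapture, $4,000 toward camera supplies and ranger training, and $3,000 in reserve. Get a quote that includes replicate runs and pilot 30 to 50 samples first. Three seasons will give abundance but only rough survival, so borrow annual variability from longer wild sheep studies.

Collaring ewes in year two is better if genotyping fails or the population is too large for useful recapture rates, though 20 or more would probably need extra funding. If a wet summer scatters the herds, shift your effort to fixed scope routes.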